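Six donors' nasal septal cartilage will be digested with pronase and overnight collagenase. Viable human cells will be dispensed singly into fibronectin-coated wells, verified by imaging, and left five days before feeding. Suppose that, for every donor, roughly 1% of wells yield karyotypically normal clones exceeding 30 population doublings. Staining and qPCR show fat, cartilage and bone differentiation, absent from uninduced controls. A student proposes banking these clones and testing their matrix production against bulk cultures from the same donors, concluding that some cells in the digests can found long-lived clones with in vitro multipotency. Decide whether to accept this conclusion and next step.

Single-cell dispensing verified by imaging makes mixed founders unlikely, so the three lineages can reasonably be attributed to the descendants of one cell. Normal karyotypes argue against gross chromosomal change as the source of longevity, and recurrence in all six donors excludes one unusual individual. Staining alone could mislead, since dying cultures can accumulate mineral and stressed cells can store lipid, but agreement with qPCR and the negative uninduced controls support real induction.

What these controls leave open is the identity of the founders. Septal cartilage is closely covered by perichondrium, and a small remnant could supply the successful 1% of wells in every donor. Alternatively, ordinary chondrocytes could dedifferentiate during expansion on fibronectin and acquire a plasticity they never had in the tissue. Either route would give exactly these results, and either would undermine a claim that cartilage contains resident stem cells.

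The student's claim, however, concerns only cells in the digests and what their clones do in vitro. A perichondrial cell is still a cell in the digest, and a chondrocyte whose descendants become multipotent has still founded a multipotent clone. Likewise, overnight digestion and five days without feeding may select for hardy cells, which would distort an estimate of frequency but cannot invalidate the finding that some exist. More than 30 doublings reasonably counts as long-lived for primary human cells and implies nothing about immortality.

The next step could disappoint, because extensive expansion often reduces cartilage matrix production, and the clones may fare worse than less expanded bulk cultures. That would complicate attributing a difference to the founders' original nature. Yet expansion is inseparable from obtaining a usable clone, so the comparison still answers whether these clones offer any advantage over bulk cells. Drawing both from the same donors controls for donor variation, and banking preserves the material before it ages further. Establishing where the founders came from would change neither action.

The conclusion should be accepted as worded, and the banking and matrix comparison should proceed as proposed.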